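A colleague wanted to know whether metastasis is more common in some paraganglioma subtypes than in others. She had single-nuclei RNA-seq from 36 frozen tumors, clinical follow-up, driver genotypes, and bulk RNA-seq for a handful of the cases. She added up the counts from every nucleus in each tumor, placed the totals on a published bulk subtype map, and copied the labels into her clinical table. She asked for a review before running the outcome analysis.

Single-nuclei counts come from whichever nuclei survive extraction from one piece of tissue. Pieces differ, and cell types differ in recovery and RNA content, so adding everything together does not reliably recreate bulk RNA. Abundant normal cells can pull a tumor toward the wrong subtype, and her outcome analysis would inherit that label.

She should first rebuild the labels from neoplastic nuclei only. That means identifying them by markers and inferred copy-number changes, excluding stromal, immune, sustentacular and adjacent normal cells, and summing raw counts per tumor. She should then quantile-normalize to the reference's log-scale distribution, remove platform offsets while accounting for genotype, and center the reference's clustering genes as it did. After projection into its fixed embedding, neighboring samples supply the labels.

Her original profiles remain a useful comparison. Where calls conflict, she should favor the neoplastic one and see which normal cells were plentiful. Other labs report mixed results with this approach, so she should check both versions against her matched bulk cases before testing for a link with metastasis.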